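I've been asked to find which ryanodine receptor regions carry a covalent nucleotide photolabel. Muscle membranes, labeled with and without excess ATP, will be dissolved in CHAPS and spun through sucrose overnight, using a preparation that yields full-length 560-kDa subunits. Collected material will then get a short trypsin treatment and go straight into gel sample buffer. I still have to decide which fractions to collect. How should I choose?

Most people would fear that the probe will dissociate overnight, but it is covalently attached. I'm more interested in whether keeping part of a gradient could bias the map, as any cleanup can when it strips off a distinctive piece of the target. Receptor digested before solubilization can sediment normally while leaving a heavily labeled fragment near the top, probably freed by detergent. That calls for identifying bands throughout the gradient and comparing an unfractionated digest.

But a domain can't leave until the chain joining it to the rest has been cut. My subunits go through the spin at full length, so each one collected brings all its regions along. Trypsin comes afterwards, with no further cleanup.

Ordinary peak collection will do. I'll locate the 560-kDa band, pool the richest clean fractions identically for both samples, digest them, and sequence the fragments whose labeling ATP prevents.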